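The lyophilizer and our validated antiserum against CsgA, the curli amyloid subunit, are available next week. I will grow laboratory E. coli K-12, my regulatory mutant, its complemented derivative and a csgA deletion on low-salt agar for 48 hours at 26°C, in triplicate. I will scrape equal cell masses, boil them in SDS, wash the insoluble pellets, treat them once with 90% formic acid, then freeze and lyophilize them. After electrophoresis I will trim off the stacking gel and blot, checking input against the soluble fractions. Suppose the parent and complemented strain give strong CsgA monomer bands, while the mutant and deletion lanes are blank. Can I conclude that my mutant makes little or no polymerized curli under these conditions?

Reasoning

A blank lane could mislead us if polymer were present but never entered the resolving gel. Curli survive boiling SDS, and intact fibers would be discarded with the stacking gel. However, 90% formic acid dissociates them into CsgA monomers, and strong parent and complemented bands would show that a single treatment released plenty. To hide abundant curli, the mutant would need fibers that almost completely resist the same treatment. A regulatory mutation leaves the subunit itself unchanged, so we have little reason to expect that.

Could we instead lose the material along the way? Small pellets can disappear during washing, and dried protein can be hard to recover. The soluble fractions check cell input, although they cannot report pellet recovery. Still, accidental loss would have to strike all three mutant samples while sparing the six positive ones, which is implausible. Lyophilization removes the volatile acid, and any general damage to the epitopes or failure of transfer would also erase the positive bands.

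We might also wonder about CsgA that escapes scraping. A mutant short of the nucleator CsgB can secrete subunits that diffuse into the agar, and any unassembled protein remaining with the cells would leave in the SDS supernatant. Either would give a blank lane despite continued CsgA synthesis. But those subunits are not polymerized curli, so the proposed conclusion would still be true.

That leaves whether the comparison reflects the right protein under suitable conditions. The blank deletion lane and validated antiserum establish the band's identity. K-12 strains vary in curli production, but the parent would show that ours performs well on low-salt agar at 26°C, and complementation would tie the defect to the intended gene. A mutant that merely starts late would still lack curli at the 48 hours being tested.

Yes, with that pattern we can conclude with good confidence that the mutant makes little or no polymerized curli under these conditions. Go ahead next week as planned.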